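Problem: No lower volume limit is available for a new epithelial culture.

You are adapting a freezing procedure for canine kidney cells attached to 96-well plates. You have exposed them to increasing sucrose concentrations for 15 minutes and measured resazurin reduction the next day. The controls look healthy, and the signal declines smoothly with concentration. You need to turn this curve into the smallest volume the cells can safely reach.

Repeat the test with NaCl alongside sucrose, matching osmolality, buffer and timing. Apparent shrinkage tolerance can depend on the solute, so one curve cannot isolate volume. Sucrose can injure endothelial monolayers more than salt at equal nominal osmolality, although reports conflict, so check the direction in your kidney cells. Overlapping curves point to shrinkage. If they separate, verify the solutions by osmometry and look for detachment. Select an osmolality below the first appreciable decline in either curve, then divide isotonic osmolality by it to obtain the minimum relative osmotically active volume.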